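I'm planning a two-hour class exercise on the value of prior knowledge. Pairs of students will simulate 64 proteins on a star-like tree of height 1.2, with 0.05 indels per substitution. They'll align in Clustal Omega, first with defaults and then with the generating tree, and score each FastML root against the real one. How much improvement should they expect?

The exercise judges a broadly useful input by its effect at one spot. Benefits from a heuristic needn't be evenly spread, and locally they can reverse.

You have picked a spot where they do. Under these conditions, the generating tree improves most Clustal Omega ancestors but worsens those near the root, and the reason is unknown. Expect root accuracy of roughly 0.6 with defaults, and less with guidance. Students could leave believing that knowing the phylogeny is useless.

For the demonstration you intend, switch to PRANK, where supplying the tree helps throughout and should lift the root from about 0.6 to 0.7. Keep Clustal Omega as a contrast, scoring a shallower node as well as the root, and give FastML the generating tree in every run. Then have everyone try MAFFT with `--localpair --maxiterate 1000`, which should reach about 0.8 at the root with no guide tree supplied.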